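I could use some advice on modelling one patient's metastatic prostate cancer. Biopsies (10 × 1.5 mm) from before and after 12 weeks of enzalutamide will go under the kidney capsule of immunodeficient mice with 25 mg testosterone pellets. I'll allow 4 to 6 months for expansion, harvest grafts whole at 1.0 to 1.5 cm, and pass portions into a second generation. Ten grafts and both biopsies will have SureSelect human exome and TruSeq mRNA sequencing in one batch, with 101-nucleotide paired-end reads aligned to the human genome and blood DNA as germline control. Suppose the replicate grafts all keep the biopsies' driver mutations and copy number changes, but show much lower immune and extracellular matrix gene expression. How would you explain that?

A metastatic biopsy contains cancer cells together with human leukocytes, fibroblasts and vessels. Over months of growth and passage, the cancer cells expand while the other human cells are largely lost. The mouse supplies replacement stroma but little lymphoid infiltrate. Drivers and copy number changes travel with the cancer cells, whereas most immune and matrix transcripts came from the cells that disappeared.

Harvesting grafts whole brings in mouse stroma and perhaps kidney. Poly(A) selection retains their RNA, and human exome baits capture conserved mouse exons. With a human-only reference, divergent mouse reads are dropped while conserved ones can be misassigned. Dropped reads make the grafts look poorer in matrix than they are, and misassigned reads partly conceal the loss of human transcripts. Neither would create a large fall in human stromal expression, although mouse DNA could readily create false new variants.

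The testosterone pellets also do more than support engraftment. They restore androgen signalling, especially relative to the enzalutamide biopsy, and can alter inflammatory and matrix programmes in the cancer cells. To be the main explanation, however, this would have to account for the loss of leukocyte and fibroblast markers that those cells barely express. It is more likely a secondary effect, though it matters when comparing androgen-responsive genes.

The best explanation is therefore loss of human immune and stromal cells, with replacement by mouse stroma, around a genetically faithful tumour. It does not show that the cancer has switched these programmes off. Realigning to a combined human and mouse reference should show human PTPRC, COL1A1, DCN and PECAM1 nearly absent, mouse collagen transcripts present, and human epithelial markers retained. Driver allele fractions should generally rise after mouse reads are removed, and human-specific CD45 staining can confirm the leukocyte loss. Comparisons with the biopsies should then focus on tumour-cell genes and allow for purity.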